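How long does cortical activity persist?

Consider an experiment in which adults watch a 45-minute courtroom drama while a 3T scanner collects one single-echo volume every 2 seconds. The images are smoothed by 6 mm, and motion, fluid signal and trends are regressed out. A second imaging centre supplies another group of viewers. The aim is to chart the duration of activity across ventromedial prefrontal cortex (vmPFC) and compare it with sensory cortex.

Reading durations straight from the autocorrelation is unsafe here. Although white noise would shorten them, vmPFC voxels with poor signal tend to show the longest ones, and signal quality can explain roughly half their variance. Possibly smoothing suppresses thermal noise while leaving slow effects of breathing, movement and drift near the sinuses. That account is untested. The essential safeguards are steps 4 and 5.

1. Calculate temporal signal-to-noise ratio (tSNR) for each voxel as its mean over its standard deviation through time. Take the mean before denoising removes it.
2. Calculate autocorrelations to about 100 seconds, going further if the curves are still falling. Summarize regions by the median across voxels.
3. Fit A(t) = a·exp(−bt) + c. The curve reaches 0.1 at T = ln[a/(0.1 − c)]/b. Mark fits with c ≥ 0.1, which never get there, and try other thresholds.
4. Inspect a plot of T against tSNR. Separately for each centre, fit T = α + β·tSNR and retain T − α − β·tSNR as the adjusted map.
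5. Correlate the two adjusted maps. A clear positive correlation indicates reproducible organization that the tSNR fit does not explain. Its origin remains open, since anatomical artifacts also reproduce.
6. Analyse primary visual cortex in the same viewers, and ask whether vmPFC remains slower among voxels of comparable tSNR. Rely on rank, because vmPFC durations can double from one acquisition to another.

The persistence of multivoxel patterns, found by correlating spatial patterns across lags, needs the same care.

Results differ among laboratories, so establish whether the relationship holds in your data, and repeat step 4 under different smoothing and filtering. Stronger high-pass filtering or multi-echo denoising could weaken it, and it could reverse in unsmoothed, high-resolution images dominated by thermal noise. Filtering removes slow neural signal too, so a shorter estimate afterward is not necessarily more accurate.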